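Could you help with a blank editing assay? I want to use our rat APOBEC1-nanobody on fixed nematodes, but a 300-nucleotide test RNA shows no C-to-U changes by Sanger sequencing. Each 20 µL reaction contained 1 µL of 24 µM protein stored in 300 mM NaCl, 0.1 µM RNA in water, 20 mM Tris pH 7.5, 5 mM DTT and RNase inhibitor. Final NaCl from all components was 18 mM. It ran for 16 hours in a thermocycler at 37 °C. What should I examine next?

Your next checks are the ordinary ones: protein, substrate and readout. Purified APOBEC1 fusions can look inactive when NaCl reaches about 75 mM or the reaction sits at 25 °C, but yours had 18 mM at 37 °C. Your conditions are already suitable, so keep them.

1. Run the protein on a gel to look for degradation, spin an aliquot to check for precipitation, and remeasure its concentration.
2. Confirm that the RNA survives the incubation and contains unpaired cytosines following A or U.
3. Include a control without reverse transcriptase. Leftover transcription template can swamp the edited product, so repeat the DNase treatment if it amplifies.
4. Check that your primers give a clean trace across those cytosines. Calculate T/(C+T) on the sense strand, looking for minor peaks of about a quarter. Anything below roughly 5–10% is lost in noise.
5. Repeat with a fresh or known active batch and a no-enzyme tube. If only that batch edits, replace yours.

Salt tolerance varies between reports, so check it with a short NaCl series once you have active protein.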